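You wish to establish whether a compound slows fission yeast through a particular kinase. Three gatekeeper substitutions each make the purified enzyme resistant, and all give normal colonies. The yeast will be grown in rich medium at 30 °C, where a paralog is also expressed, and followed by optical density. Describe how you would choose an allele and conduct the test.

Model answer: Colony size reports an end result without revealing what produced it. Where two mechanisms serve one end, either can conceal a fault in the other. A lamin that assembles badly, for instance, can still line the nucleus because its lipid anchor holds it there.

A resistant kinase can similarly lose half its activity while growth stays normal, apparently because another kinase fills in. If the compound inhibits that one too, resistance may be cancelled or reversed, falsely suggesting the wrong target. In this yeast that is only a suspicion, with the paralog as first candidate.

I would assay each enzyme on a separate substrate, normalise to enzyme amount, and choose the allele nearest wild type. Autophosphorylation will not do, since it can outlast substrate phosphorylation. I would then run full curves on wild type and independent clones with the compound, a selective paralog inhibitor, a paralog-sparing target inhibitor that the allele resists, and an unrelated drug. Among those three controls, compensation should sensitise the mutant only to the paralog inhibitor.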